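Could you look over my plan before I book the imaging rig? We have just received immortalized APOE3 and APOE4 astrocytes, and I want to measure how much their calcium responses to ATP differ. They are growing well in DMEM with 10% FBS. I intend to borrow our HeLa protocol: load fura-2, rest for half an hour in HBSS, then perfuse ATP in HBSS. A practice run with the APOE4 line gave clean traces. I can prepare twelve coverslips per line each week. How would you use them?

Change the bath first, because HBSS could hide the difference you want to measure. With serum present, expect APOE4 peaks about two to three times the height of APOE3 peaks. After only 2-5 minutes without it, APOE3 cells increase calcium entry and release from the endoplasmic reticulum until they match APOE4. Hurrying is no protection, and the effect is still there after a night without serum.

1. Make your recording solution from phenol-red-free DMEM and 10% FBS from a single lot, held at pH 7.4 with HEPES or CO2. Krebs-HEPES with 10% FBS is an alternative. B27 will not replace the serum.
2. After loading, wash two or three times in this solution and leave the cells in it for 20-30 minutes. This covers de-esterification and recovery from serum-free loading.
3. Divide each line's coverslips into three groups of four. Keep one group in serum. Move the second into saline, or medium with lipoprotein-deficient serum, five minutes before recording. Give the third the same withdrawal followed by five minutes in complete serum.
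4. Record a baseline at 37°C and apply 100 µM ATP made up in the matching bath. For the serum groups, both reservoirs must contain FBS.
5. Subtract background at each wavelength and calculate R = F340/F380. Report resting R, the peak rise above rest, and the fraction of that rise left after 20 seconds.
6. Cover at least three passages, test the genotype-by-medium interaction, and repeat with a second serum lot.

Look for a reversible increase in APOE3 peaks on withdrawal, with little change in APOE4. That check matters because the effect is known from just one pair of immortalized lines. If your peaks match even in serum, verify the solutions and rule out dye saturation before accepting a negative result.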